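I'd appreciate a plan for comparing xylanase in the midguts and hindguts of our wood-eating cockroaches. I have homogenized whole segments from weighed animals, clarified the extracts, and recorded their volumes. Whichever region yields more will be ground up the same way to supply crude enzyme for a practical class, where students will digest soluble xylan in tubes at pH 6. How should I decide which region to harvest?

Your whole-segment extracts are the right samples. They can mislead when the question is where swallowed wood is attacked inside the animal, because enzymes in the gut wall are counted even though they may never meet the particles. Your students will mix ground tissue extract with xylan in a tube, so any enzyme you extract can reach the substrate, wherever it started.

Go ahead with an ordinary yield comparison. Assay every extract at pH 6, using the class's xylan and incubation temperature. Include a substrate-only blank and an extract-only blank, since gut material brings its own reducing sugars. Try a couple of dilutions and time points to confirm that the rate is linear.

Multiply µmol of sugar released per minute by total extract volume divided by the volume assayed. Divide by the body mass of the cockroaches used, and compare the two regions from the same animals. Harvest the one with the higher yield, provided its extract is concentrated enough to give a clear signal within the class period.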